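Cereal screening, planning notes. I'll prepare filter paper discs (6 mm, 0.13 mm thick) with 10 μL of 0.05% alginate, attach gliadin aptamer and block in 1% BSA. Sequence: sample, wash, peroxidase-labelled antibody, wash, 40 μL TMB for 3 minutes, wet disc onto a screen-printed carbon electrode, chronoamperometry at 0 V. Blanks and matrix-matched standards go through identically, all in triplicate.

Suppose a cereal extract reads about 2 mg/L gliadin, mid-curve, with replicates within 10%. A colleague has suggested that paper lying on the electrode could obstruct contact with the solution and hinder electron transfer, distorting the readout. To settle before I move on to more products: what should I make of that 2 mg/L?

I should take it as about 2 mg/L gliadin in the extract and move on to the other products.

The colleague's suggestion would matter if the paper blocked so much current that concentrations became indistinguishable, or if it affected samples differently from standards. Neither fits this setup. Filter paper is mostly open pore space, and a wet disc holds the solution against the carbon. The 10 μL of 0.05% alginate adds only 5 μg of polymer, far too little to seal those pores. Peroxidase has already generated oxidised TMB during the three-minute incubation, so this small molecule only has to diffuse through the liquid to be reduced at the electrode. Electrons do not have to pass through cellulose.

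The fibres may cover some carbon and slow diffusion, making the current lower than it would be in a free drop. However, the blanks and matrix-matched standards use the same discs, coating and timing, so that loss is already included in the calibration slope. Erratic contact or trapped bubbles would scatter the triplicates, and mine agree within 10%. A mid-curve reading also means there is ample signal above the blank.

I will record about 2 mg/L with the replicate spread, then apply the extraction volume, sample mass and any dilution to express it as mg/kg of cereal. For a gluten figure, I will use the conventional factor of two. The disc arrangement can stay as it is.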